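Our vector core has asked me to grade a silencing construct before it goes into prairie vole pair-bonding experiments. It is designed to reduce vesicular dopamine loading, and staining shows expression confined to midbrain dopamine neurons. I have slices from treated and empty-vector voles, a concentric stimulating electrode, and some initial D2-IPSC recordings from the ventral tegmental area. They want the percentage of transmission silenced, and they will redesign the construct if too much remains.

A concentric electrode will fire norepinephrine axons that never received the construct. Their transmitter also acts on D2 receptors, so even excellent silencing could look leaky, and sulpiride would block both sources alike. In mice, this input can account for about half of a small residual while mattering little in controls. I have no good figure for voles and must measure it here.

For both vectors, I'll stimulate every minute and take B as the mean of three stable peaks. I'll then wash in 1 µM UK14,304 for about eight minutes to engage the axons' α2 autoreceptors, taking U from three settled peaks. About eight minutes in 1 µM idazoxan should bring the current back if the drop wasn't rundown.

Using per-vole averages, I'll report the percentage silenced as 100 × [1 − mean U(treated) / mean U(empty)], next to the version using B. Similar values of B − U in both groups would support a spared input. I'll tell the core that this grades D2 transmission only, and that incomplete axon suppression could still make their construct look worse than it is.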